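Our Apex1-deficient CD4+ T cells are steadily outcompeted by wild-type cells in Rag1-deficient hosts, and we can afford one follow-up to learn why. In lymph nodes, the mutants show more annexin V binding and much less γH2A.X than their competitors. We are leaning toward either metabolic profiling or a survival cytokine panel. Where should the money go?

Best answer: The tempting first move is to cross off DNA damage because γH2A.X is low. Yet failed repair can produce exactly your pattern. Vigorously dividing T cells are normally bright from replication and repair signaling, and Apex1 deletion dims them while uncut abasic sites pile up.

Fund an aldehyde-reactive probe assay. Sort both genotypes by division number on day four or five, expecting the greatest knockout excess beyond two divisions. That excess, alongside your apoptosis, would indicate repair failure. Other groups' results are mixed, so check the lesions before changing direction.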